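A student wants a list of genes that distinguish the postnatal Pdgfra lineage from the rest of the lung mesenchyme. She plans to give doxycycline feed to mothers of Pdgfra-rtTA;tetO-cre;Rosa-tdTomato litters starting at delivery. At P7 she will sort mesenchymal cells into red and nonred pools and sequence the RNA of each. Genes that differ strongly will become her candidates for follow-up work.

The nonred pool is being treated as free of the lineage, although the only drug source for these newborns is a nursing mother.

**Question 1. How could this distort the gene list?**

Maternal feed by itself labels far fewer lung mesenchymal cells in this strain than feed combined with injection of the pups. Lineage cells that escape labeling will be sorted into the comparison pool, bringing their transcripts with them. Real differences between the populations will then look weaker, and good candidates may fall below her cutoff. Deeper sequencing cannot put those cells into the right tube.

**Question 2. How should she induce labeling?**

She should dose the pups directly as well as feeding the mother. After a pregnancy on normal feed, each pup is weighed at P0 and receives doxycycline once, intraperitoneally, at 100 mg/kg. The volume in µL is the dose (mg/kg) multiplied by weight (g) and divided by concentration (mg/mL). For a 1.7 g pup and a 10 mg/mL stock in sterile saline, it is 17 µL. She should use a needle no thicker than 30 gauge and look for fluid escaping. The mother eats feed containing 625 mg of drug per kg from P0 until the sort. The red pool therefore represents labeling across a week and cannot be read as a snapshot of birth.

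**Question 3. What must she see before paying for sequencing?**

She needs a high fraction of Pdgfra-expressing cells to be red, and only rare red cells in untreated animals of identical genotype. Finding the expected fate markers within the red pool does not establish coverage, because sparse labeling can yield the same mixture. Low coverage calls for checking the injections, stock and genotypes, after which repeated doses are worth trying first. She should sequence pools from injected litters once good coverage is confirmed.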